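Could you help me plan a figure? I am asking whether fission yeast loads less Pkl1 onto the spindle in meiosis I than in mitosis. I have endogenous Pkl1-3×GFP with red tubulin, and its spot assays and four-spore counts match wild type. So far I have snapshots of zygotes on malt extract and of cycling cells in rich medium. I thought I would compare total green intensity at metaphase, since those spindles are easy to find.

That figure would probably compare a working mitotic spindle with an impaired meiotic one. Despite passing your checks, this fusion can shorten the meiosis I metaphase spindle, prolong that stage and cause anaphase protrusions.

1. Replace the snapshots with movies of your strain and a matched strain with untagged Pkl1. Take stacks at one-minute intervals for three to four hours, including breakdown.
2. Collect roughly 20 divisions per strain from each of rich-medium cells, vegetative cells on malt extract, and zygotes. The second group reveals what the medium alone does.
3. Compare the strains' lengths, durations, velocities and directly scored protrusions within assembly, plateau and elongation.
4. Choose your measuring point from a phase the tag leaves unchanged. This is the decisive step. Provided assembly matches, use the frame one minute before the plateau.
5. From sum projections, calculate integrated GFP line-scan intensity divided by integrated tubulin intensity, both background-subtracted. Meiotic spindles hold more tubulin, so raw totals mislead.

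State in the legend that fusion levels may differ from native ones, and verify any metaphase claim with another tag.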